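Canadian FRAX, a fracture risk calculator, gives previous fractures a single tick box. One old wrist fracture therefore counts the same as several broken bones. The milder histories water down the worse ones, and people with multiple fractures are assigned too little risk.

I also read about a drug that releases carbon monoxide slowly. It can work in mice without measurably raising the gas in the target organ, probably because the assay includes a large natural pool. In both, I see something important being counted together with much that behaves otherwise.

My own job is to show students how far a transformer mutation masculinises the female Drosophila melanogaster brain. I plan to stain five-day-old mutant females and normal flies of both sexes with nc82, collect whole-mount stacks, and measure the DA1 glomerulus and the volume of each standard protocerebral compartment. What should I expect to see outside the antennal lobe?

Each compartment yields one number for a lot of tissue, and any change in a small part gets divided over the whole. The compartment is my tick box, and its sexually similar tissue is my background gas. Male-enlarged regions make up about 4.5% of the neuropil and ignore the traditional borders, so their 40% enlargement will look slight. I could wrongly conclude that masculinisation hardly extends beyond smell.

Unlike the pooled gas, though, these parts can be told apart by eye. They show in raw slices, carry a stronger signal than the glomeruli, and let informed observers sex normal brains almost without error. I'll learn them on separate brains at matching depths: the ring around the mushroom body peduncle, the arch above the central complex, their lateral junction, and the pars intercerebralis region. Then I'll score coded stacks on those first, with DA1 as support. I expect the mutant females to look fully male.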